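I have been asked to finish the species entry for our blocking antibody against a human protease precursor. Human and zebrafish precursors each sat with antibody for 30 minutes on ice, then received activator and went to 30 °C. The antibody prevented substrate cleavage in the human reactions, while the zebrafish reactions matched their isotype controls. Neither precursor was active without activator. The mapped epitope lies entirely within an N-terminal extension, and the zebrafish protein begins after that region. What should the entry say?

My first question is whether the cold step could have hidden real inhibition. That happens when an ortholog carries the epitope but binds slowly, perhaps because a neighboring loop has to move aside. Most of the target is then still free when the activator arrives, and an irreversible reaction gets ahead of the antibody. If that were possible here, I would pre-incubate at 30 °C before adding activator, and only then judge reactivity.

But the whole epitope sits in an extension that the zebrafish protein does not have. There is no slow binding at that site to speed up, and neither warmth nor extra time can supply the missing segment. A warm repeat would not change my decision.

So I will read the experiment in the ordinary way. The human reactions show that the antibody works, the zebrafish controls show that cleavage depends on activator, and the negative result agrees with the mapping. My entry will say: "Inhibits the human protein. No inhibition of the zebrafish ortholog, which lacks the epitope (30 minutes of pre-incubation on ice, assay at 30 °C)."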